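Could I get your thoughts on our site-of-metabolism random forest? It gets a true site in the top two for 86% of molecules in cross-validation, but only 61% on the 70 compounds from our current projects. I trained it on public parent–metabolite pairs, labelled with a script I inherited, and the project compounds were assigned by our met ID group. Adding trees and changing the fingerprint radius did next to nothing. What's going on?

My best bet is that the inherited script labels sites differently from your met ID group. Cross-validation rewards learning its mistakes, and tuning can't fix that. I'd check in this order:

1. Run the script on the 70 project compounds' metabolites and compare with the manual assignments, counting exact and partial matches separately. Look at dealkylations, symmetric atoms and sites assigned only to a region, then harmonise and retrain. If it marks extra atoms and uses RXNMapper, try maximum common substructure alignment or LocalMapper, since RXNMapper can invent bond changes when pairs omit co-reactants.
2. Repeat the cross-validation split by scaffold, keeping each parent's records together. A fall towards 61% means leakage or close analogues flattered you.
3. Group the misses by series and reaction. Clusters suggest unfamiliar chemistry or enzymes, so add in-house examples or reactivity descriptors.

With 70 compounds, 61% is uncertain by about 11 points either way, so the gap is real but small gains will be hard to see.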